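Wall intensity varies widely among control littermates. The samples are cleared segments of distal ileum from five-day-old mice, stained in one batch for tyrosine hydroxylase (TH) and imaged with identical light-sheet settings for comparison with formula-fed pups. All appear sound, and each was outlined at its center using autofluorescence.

Low values may come from unnoticed peeling of the outer muscle, which carries off the myenteric plexus while leaving micrographs almost normal. High values may come from incoming mesenteric bundles enclosed while TH was hidden.

To check, create 3D surfaces from autofluorescence and TH and rotate them, looking for patches without muscle. Redraw every region, blinded, within wall that has complete myenteric and submucosal plexuses, keeping dim but intact areas. With TH showing, delete bundles that run in from outside. Compare old and new means to see how much scatter these causes explain.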